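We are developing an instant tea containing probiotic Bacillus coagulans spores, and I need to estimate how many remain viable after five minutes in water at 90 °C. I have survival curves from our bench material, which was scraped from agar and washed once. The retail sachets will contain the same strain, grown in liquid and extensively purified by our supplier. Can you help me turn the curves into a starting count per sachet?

A quick calculation from those curves could promise more live spores than the cup will contain. Lightly washed spores tend to withstand wet heat better than purified ones, most noticeably when they come from agar. Similar germination, core water or calcium dipicolinate would not make your two materials equivalent.

Obtain at least two independent lots at retail purity and record their cleanup. Heat each in the actual tea at 90 °C, at serving concentration, and plate samples from time zero to beyond five minutes. Read the five-minute surviving fraction directly, because log survival curves can bend. Then calculate starting count = desired viable count ÷ surviving fraction. Since you want survival, use the most sensitive lot, add a batch margin, and confirm by brewing finished sachets. Repeat whenever the supplier changes its purification.

The purity effect rests on limited work with other Bacillus species, mainly in dense aqueous suspensions. To check it in yours, purify half of each of two bench harvests and compare the halves at matched counts, cold storage and preheating.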